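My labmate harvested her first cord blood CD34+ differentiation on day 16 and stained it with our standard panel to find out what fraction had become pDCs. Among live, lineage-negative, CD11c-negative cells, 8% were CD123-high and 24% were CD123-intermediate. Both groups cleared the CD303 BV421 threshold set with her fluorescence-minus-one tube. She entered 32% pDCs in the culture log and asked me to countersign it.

Reporting 32% could overstate pDCs fourfold. Intermediate cells can capture CD303 antibody nonspecifically, probably via CD64, despite an ordinary Fc block, and a tube omitting that antibody cannot expose its binding.

She should restain beside her original condition, first adding human IgG and TruStain FcX together (2.5 µL each in 50 µL total, with IgG titrated from there). After 15 minutes at room temperature, antibodies go in without a wash. This should remove nearly all false signal while sparing CD123-high staining. If only the high cells stay positive, the entry becomes 8%.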